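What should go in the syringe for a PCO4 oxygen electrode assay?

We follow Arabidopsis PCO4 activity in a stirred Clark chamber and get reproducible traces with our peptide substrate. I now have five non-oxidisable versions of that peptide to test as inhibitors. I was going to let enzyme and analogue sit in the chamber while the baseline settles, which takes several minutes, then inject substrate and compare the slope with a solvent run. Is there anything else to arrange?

Put the enzyme in the syringe, and let the baseline settle with substrate and analogue in the chamber. Your planned settling period is a preincubation, and PCO4 left with an unreactive mimic can subsequently run several times faster. Even an inhibitor may steepen the trace. A solvent run cannot cancel an effect that requires the analogue.

1. Make an enzyme solution with Fe(II) and ascorbate, and a substrate solution with TCEP. Aim for final concentrations of 0.1 µM PCO4, 20 µM substrate, 200 µM analogue, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP, at pH 8.
2. For the main runs, include the analogue with the substrate. Keep the solutions apart for six minutes at 25 °C, then inject the enzyme.
3. In separate runs, let the analogue spend those six minutes with the enzyme. Keep the final composition identical.
4. Run solvent and an unrelated peptide in both orders. Record enzyme-free blanks too, since iron and ascorbate consume oxygen.
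5. Subtract the blank and fit the early straight part of each trace. Faster reactions bend sooner.
6. Calculate R as the analogue rate divided by the solvent rate for that order. Call inhibition when the main runs give R below one by more than control scatter, then confirm with a concentration series started the same way.

If preincubation raises R, suspect priming of the enzyme, and if it lowers R, suspect slow inhibition. Judge any increase against the unrelated peptide, which may give a modest boost itself. Compare absolute rates with freshly diluted enzyme as well, in case the analogue merely preserves activity during the wait.

Some enhancement can survive simultaneous addition, so R near one does not rule out binding. The suggested cause, a persistent active conformation, is unproven, and the evidence covers mimics of just one substrate. Your paired runs will show how yours behave.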